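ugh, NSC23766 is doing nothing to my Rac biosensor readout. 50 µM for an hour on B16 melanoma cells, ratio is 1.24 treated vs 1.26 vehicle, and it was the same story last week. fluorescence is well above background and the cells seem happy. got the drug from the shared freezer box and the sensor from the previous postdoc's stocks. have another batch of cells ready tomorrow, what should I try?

I'd use tomorrow's cells to check that the sensor can report a drop in Rac activity, though my first suspect is the drug. NSC23766 is weak and blocks activation by only some GEFs, notably Tiam1 and Trio, so even a good batch may do little in B16.

Run vehicle, fresh NSC23766 at 100 µM if available, and EHT 1864 at 10 to 25 µM, which acts on Rac regardless of the GEF. Image the same cells before treatment and for an hour afterwards. Watch the edges too, ideally on laminin. If lamellipodia collapse but the ratio holds, suspect the sensor or imaging. If only EHT 1864 lowers the ratio, switch drugs, and if fresh NSC23766 works, bin the shared stock.

The inherited plasmid is next, since it could be a locked control mutant or have recombined between its fluorophores. Send it for whole-plasmid sequencing, and bleach the acceptor in a few cells, which should brighten the donor if there is FRET.

Basal Rac activity could also be too low to fall. Starve one dish for three to four hours, add back 10% serum and look for a rise within minutes. If it rises, test the inhibitors against that response.

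If things remain unclear, cotransfect active Tiam1 or a Rac GAP to establish the sensor's range, and check the drug by PAK-PBD pull-down.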